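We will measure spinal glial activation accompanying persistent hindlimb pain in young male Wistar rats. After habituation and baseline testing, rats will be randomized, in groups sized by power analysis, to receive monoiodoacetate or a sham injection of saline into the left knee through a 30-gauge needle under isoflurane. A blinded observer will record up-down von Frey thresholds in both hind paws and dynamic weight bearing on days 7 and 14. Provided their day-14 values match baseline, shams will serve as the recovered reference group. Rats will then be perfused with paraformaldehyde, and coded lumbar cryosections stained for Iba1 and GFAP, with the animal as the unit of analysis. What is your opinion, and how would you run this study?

My first question is whether the shams could carry a glial response after their behaviour has returned to normal. Spinal glial changes can outlast hypersensitivity following substantial injury, so normal thresholds do not prove an untouched cord. Here, though, the insult is one saline injection through a fine needle, with no incision, followed by two weeks of recovery. Any residue should be small, and both groups share the puncture, joint distension and isoflurane. A naive group would add little to this comparison.

I also consider where the monoiodoacetate goes. It kills chondrocytes by blocking glycolysis, but it can leak from the joint, and higher doses can injure sensory nerves. That would complicate a claim about purely cartilage-driven pain. The stated aim is glial activation accompanying persistent hindlimb pain, which allows for a neuropathic contribution.

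Paw withdrawal measures sensitivity away from the knee and could miss joint discomfort, but dynamic weight bearing covers that. Young rats will grow over the fortnight, although concurrent shams and the usual expression of load as a proportion account for this. Testing both paws should also reveal any spread to the opposite side.

Knee and paw afferents end mainly around L3 to L5, so lumbar sections should capture the relevant tissue, and both markers work well after paraformaldehyde perfusion. Day 14 may miss an early microglial peak or precede the full astrocyte response, so unchanged GFAP would speak only for that day. It remains a reasonable time to examine established pain.

I would run the study as planned, with shams as the reference once they meet the stated baseline condition. I am fairly confident that lingering effects of the sham injection pose little risk. I would read increased dorsal horn Iba1 or GFAP as glial reactivity accompanying monoiodoacetate-induced pain, without inferring that the glia cause it.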